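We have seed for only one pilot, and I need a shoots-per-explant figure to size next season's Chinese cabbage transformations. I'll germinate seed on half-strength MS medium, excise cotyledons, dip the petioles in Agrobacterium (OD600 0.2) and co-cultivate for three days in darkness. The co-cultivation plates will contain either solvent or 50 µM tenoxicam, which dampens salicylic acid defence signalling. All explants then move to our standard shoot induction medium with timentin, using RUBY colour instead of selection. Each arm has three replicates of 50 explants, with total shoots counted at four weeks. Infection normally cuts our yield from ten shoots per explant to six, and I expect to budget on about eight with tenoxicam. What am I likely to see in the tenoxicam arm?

The figure of eight assumes that tenoxicam recovers half of the four shoots lost to infection. That requires the loss to arise substantially from salicylic acid signalling, and the drug to cost little in regeneration. The drop from ten to six establishes neither.

The shoots originate from cells at the cut petiole. Those cells must survive wounding and infection, begin dividing, acquire a shoot identity and grow out. During the first three days they are exposed to both Agrobacterium and tenoxicam.

Weaker defence could spare some of them from browning and death, which would raise the count. However, wounding, ethylene and oxidative damage can all proceed without salicylic acid. Weaker defence may also let bacteria multiply further and deliver more T-DNA into the same cells. The modest inoculum limits the starting burden, but timentin arrives only after three days of growth, so it cannot prevent that early injury.

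Tenoxicam also reaches the plant cells directly, and dampening defence need not be its only action. Anti-inflammatory drugs of this kind can disturb auxin transport and cell growth. Exposure coincides with the period when auxin accumulates at the cut end and the first regenerative divisions begin. Transfer removes the external drug, but may not restore shoot sites that failed to form or became callus. The size of this effect at 50 µM is unmeasured here, and the solvent arm will reveal only the net result.

Finally, the readout is total shoots. Without selection, most are likely to be untransformed, so better gene delivery does not itself add to the count. It could increase the red fraction while total yield stays level or falls. Recovery to eight therefore depends on one unverified benefit outweighing two plausible costs.

The pilot remains suitable for measuring that balance. With 150 explants per arm it should reveal a large change, although three replicates may leave a difference of one shoot unresolved.

The reasonable expectation is about six shoots per explant or fewer with tenoxicam, with a real risk of falling below the solvent arm. Run the pilot without budgeting on eight, count RUBY-positive shoots separately, and size next season from the measured red shoots per explant in the better arm.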